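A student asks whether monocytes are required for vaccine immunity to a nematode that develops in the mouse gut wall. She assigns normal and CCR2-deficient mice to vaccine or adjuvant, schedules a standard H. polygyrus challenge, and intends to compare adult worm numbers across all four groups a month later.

Which group might never be counted?

Unvaccinated knockouts can die with intestinal bleeding when larvae emerge on days 7–9. Vaccinated knockouts can survive and clear infection.

How should she prepare?

Because evidence is sparse, she should pilot a few unvaccinated knockouts under humane endpoints. If losses occur, she should sample that group and matched comparators on days 5–6 for larval establishment.

What replaces the four-group test?

She should compare vaccinated knockouts with vaccinated normal mice, confirm infection in normal controls, and show survival, marking any lost group unavailable rather than zero.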